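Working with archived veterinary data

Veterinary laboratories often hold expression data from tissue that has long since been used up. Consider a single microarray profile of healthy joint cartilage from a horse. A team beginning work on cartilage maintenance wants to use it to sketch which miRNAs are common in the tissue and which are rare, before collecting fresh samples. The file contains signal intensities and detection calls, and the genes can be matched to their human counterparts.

Such a profile can nominate common miRNAs, but it cannot identify the rarest. Abundant miRNAs tend to lower their targets, which invites the assumption that the highest targets belong to the scarcest miRNAs. In fact, families with raised targets are not detectably less abundant than those with unshifted targets. A likely reason is that many unshifted families already exert no measurable repression. Raised sets also tend to have longer, GC-poorer 3′UTRs, so their elevation may belong to the genes, although causation has not been shown.

The procedure therefore searches downward only.

1. Select the genes called present and convert their signals to logarithms.
2. Map conserved seed-match predictions, such as those from TargetScan, onto these genes.
3. Combine miRNAs by seed family, and discard families with 50 or fewer expressed targets.
4. Define the background as all expressed predicted targets.
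5. Apply a one-sided Wilcoxon rank sum test and a one-sided Welch t-test for lowered expression.
6. Compute each ranked ratio as the number of targets below the background median divided by the number above it.
7. Accept families backed by at least two methods, taking p < 0.1 for the tests and a similarly sized group of the highest ratios.
8. Record all others, whether raised or unshifted, as showing no detected repression.

This screen is permissive, and agreement with actual abundance is modest. It cannot distinguish family members or see purely translational repression.

Check the output against random target sets and a second cartilage profile, and examine 3′UTR length and GC content in all three groups. When fresh tissue arrives, measure the miRNAs and compare lowered with unshifted families, then raised with unshifted families. A single correlation across all families could be driven wholly by the lowered group. Finally, confirm important candidates by inhibiting them in cartilage cells and checking that their signatures selectively disappear relative to controls.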